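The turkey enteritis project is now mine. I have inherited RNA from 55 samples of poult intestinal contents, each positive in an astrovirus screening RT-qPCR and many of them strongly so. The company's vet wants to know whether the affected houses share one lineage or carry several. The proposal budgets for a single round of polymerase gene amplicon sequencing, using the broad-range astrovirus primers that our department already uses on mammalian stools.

That budget assumes that strong positives will amplify. I doubt it, since the primers earned their reputation in mammals and turkey astroviruses are distant relatives. Neither high load nor a short product reliably overcomes a mismatched 3′ end, and another catch-all pair would be the same gamble.

What I need is a list of the lineages currently found in turkeys here, with an alignment for each. Every lineage gets its own closely fitting, minimally degenerate pair, enclosing 180–230 bases that identify it. I'll mix these at 0.2 µM per primer for one-step RT-PCR, cut out the bands and check their sequences against references. That should give lineages, though it won't trace spread between houses.

I have no evidence yet for the gain in turkeys, so I'll first try both primer sets on representatives of each lineage and budget from that. A second viral target will help separate bad RNA from bad fit. If the vet needs only labels, lineage-specific RT-qPCR could go first, with sequencing kept for whatever it misses.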